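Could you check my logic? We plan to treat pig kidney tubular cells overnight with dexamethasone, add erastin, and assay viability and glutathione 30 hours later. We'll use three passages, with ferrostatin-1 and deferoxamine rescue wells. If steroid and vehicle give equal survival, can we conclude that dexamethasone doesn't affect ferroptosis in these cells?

Most people would ask whether the death is really ferroptosis, but your rescue wells address that. I'm more troubled by inferring that nothing happened from how things end up, because different histories can lead to the same state. In worm embryos, a DNA-unwinding enzyme can be missing from mitotic chromosomes either because it never assembled or because it assembled and was then lost, possibly being unstable when inactive.

Your tie could similarly mean no effect, controls catching up, or two curves crossing, so you might dismiss an active drug. In one human tubular line, dexamethasone raises erastin-induced death at 16 hours and lowers it at 24. Probably ferritin, induced through the steroid receptor, withholds enough iron to offset depleted glutathione.

I'd only suspect that in pig cells, so check. Keep pretreatment fixed and harvest about every four hours from the start of death until controls are mostly gone. See whether treated survival falls below control survival and later exceeds it. Assay ferritin and labile iron with glutathione at an early and a late harvest, including wells given steroid alone.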